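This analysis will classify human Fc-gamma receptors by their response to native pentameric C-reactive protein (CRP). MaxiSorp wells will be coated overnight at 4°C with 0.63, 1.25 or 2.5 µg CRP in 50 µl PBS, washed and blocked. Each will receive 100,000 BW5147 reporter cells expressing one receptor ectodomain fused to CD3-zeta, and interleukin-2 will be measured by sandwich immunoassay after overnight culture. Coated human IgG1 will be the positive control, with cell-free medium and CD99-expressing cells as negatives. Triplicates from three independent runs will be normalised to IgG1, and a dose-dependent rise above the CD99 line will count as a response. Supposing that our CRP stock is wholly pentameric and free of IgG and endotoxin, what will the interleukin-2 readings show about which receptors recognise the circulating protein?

Let's follow the CRP. It leaves the tube as a noncovalent pentamer, then sits overnight on polystyrene without the calcium that stabilises it. Adsorption is known to loosen or dissociate CRP and expose epitopes characteristic of the monomeric form. Washing then removes the soluble pentamer, leaving precisely the fraction that touched plastic. Dense coating may preserve some pentamers, but the altered share is probably substantial, and even a minority could trigger reporters.

Next, our cells meet an immobilised array, which clusters receptors in a way that circulating CRP does not. Neither IgG1 nor the CD99 line reveals which form produced the interleukin-2. A well also holds only roughly 0.3–0.5 µg, so our doses may all approach saturation, making a real responder look flat.

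The readings will therefore show which receptors respond to plastic-bound, at least partly altered CRP. They cannot establish recognition of the circulating pentamer, however pure our stock. We should probe coated wells with pentamer-specific and monomer-specific antibodies, extend the titration downwards, and test soluble CRP with calcium in preblocked wells. Because soluble ligand may bind without signalling, we also need a direct cell-binding assay.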